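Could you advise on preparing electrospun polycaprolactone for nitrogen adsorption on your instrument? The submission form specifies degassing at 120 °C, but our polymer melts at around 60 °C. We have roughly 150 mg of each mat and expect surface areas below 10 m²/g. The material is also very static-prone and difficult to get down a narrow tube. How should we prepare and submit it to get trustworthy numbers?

Please write "Do not heat, melts at 60 °C" on the form and vials, and request vacuum degassing at room temperature for 24 hours, extended if the pressure rise test fails. PCL fibers can change below their melting point, so stay under about 35 °C. Two days in a vacuum desiccator beforehand will help.

The bigger limitation is quantity. Your 150 mg provides less than 1.5 m², while reliable nitrogen measurements generally need 5 to 10 m² in the tube. Ideally, pool identical mats to give at least 1 g, or more if you expect only a few m²/g. Otherwise, request krypton adsorption, which usually suits 150 mg, subject to availability.

For loading, cut strips about 5 mm wide, roll them loosely and ease them down a wide-stem tube with a clean glass rod. An ionizer or antistatic gun helps with both loading and weighing. Avoid grinding or tight packing, and send the strips in glass vials with their masses and fiber diameters.

Request a filler rod, an empty-tube blank, weighing after degassing and one repeat run. As a check, smooth PCL fibers have an area in m²/g of roughly 3.5 divided by their diameter in micrometers. That estimate from SEM is also your best fallback if the signal is too weak.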